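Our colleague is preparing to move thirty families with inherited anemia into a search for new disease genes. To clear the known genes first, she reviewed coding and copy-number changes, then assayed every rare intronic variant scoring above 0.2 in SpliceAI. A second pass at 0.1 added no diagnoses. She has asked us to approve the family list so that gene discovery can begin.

The list depends on how well the known genes were searched, and one gap remains. Branchpoint variants can disrupt splicing while scoring as low as zero, so both passes could have missed the same causal allele. That family would then generate false leads in unrelated genes.

She should return to the intronic calls as they stood before score filtering and annotate them with BPHunter. Substitutions and deletions involving a branchpoint or the two bases before it qualify at 3 or more out of 10. These need their own ranking, headed by whole-motif deletions and branchpoint or −2 changes, with preference for an intron's only branchpoint. She should also collect newly formed acceptor dinucleotides between branchpoint and natural acceptor, regardless of predicted strength.

Candidates from both sets should be tested for exon skipping and intron retention, prioritized by segregation and phenotype without reference to SpliceAI. The extra yield is uncertain, and any missplicing still needs clinical interpretation. Families without candidates can proceed now, labeled unsolved, since this search cannot fully exclude the known genes.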